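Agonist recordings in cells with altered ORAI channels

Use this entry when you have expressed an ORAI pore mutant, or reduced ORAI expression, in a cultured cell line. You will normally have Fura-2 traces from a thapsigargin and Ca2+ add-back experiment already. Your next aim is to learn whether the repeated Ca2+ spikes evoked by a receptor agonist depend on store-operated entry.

Never record a block as complete solely because the add-back is flat. Oscillations can apparently survive on less influx than Fura-2 detects. Steps 1 and 2 matter most.

1. Include a zero-entry group in every agonist session. Run ORAI triple knockouts or Gd3+-treated cells beside control and perturbed cells in 2 mm-deep or deeper buffer containing 2 mM Ca2+. This shows what full inhibition looks like. Adjust the agonist until most controls oscillate, and match expression between mutants so that abundance is not confused with potency.

2. Challenge perturbed cells with 5 µM Gd3+. Spikes that disappear were probably supported by leftover entry. Triple knockouts should show no additional effect.

3. Follow the agonist with thapsigargin. This pairs each cell's firing pattern with its maximal entry.

4. Score cells as oscillating (repeated spikes returning to baseline), plateau (at least 25% of the first peak for five minutes) or nonresponding (no more than one spike). Log fractions by coverslip and frequency among oscillators. The oscillating fraction alone misleads because inhibited plateau cells may start spiking.

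5. If responses die away, repeat in 1 mM Gd3+. This concentration prevents both entry and extrusion, so restored spiking indicates working release and reuptake.

6. Assay downstream signals separately. ORAI1 knockouts can oscillate without moving NFAT into the nucleus.

Do not transfer expectations between lines. With carbachol, ORAI1-E106Q may leave HEK293 cells spiking but largely stops HSG salivary cells. Evidence for persistence with mutants covers only about 15 minutes in HEK293 cells, and the underlying influx is inferred.

ORAI1 knockdown causes rundown in carbachol-stimulated HSG and LTC4-stimulated RBL-2H3 cells. In HEK293 cells, both knockdown and knockout outcomes vary between labs for unknown reasons. For a knockout, compare wild-type, knockout and rescued cells at 1 mM and 2 mM Ca2+ to check whether the bath matters.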